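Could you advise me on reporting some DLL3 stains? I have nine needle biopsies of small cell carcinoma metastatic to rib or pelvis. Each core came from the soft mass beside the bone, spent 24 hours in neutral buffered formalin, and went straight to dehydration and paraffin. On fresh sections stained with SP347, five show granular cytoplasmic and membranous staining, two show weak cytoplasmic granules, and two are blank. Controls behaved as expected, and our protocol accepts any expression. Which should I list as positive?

List all seven stained biopsies as positive and the other two as negative. With bone metastases, I first check for a day or more in formic/hydrochloric acid, which can weaken real SP347 staining and give negative cells false membranous staining. Your cores went directly from formalin into routine processing, so that cause is absent. Membrane staining alongside cytoplasmic granules is an ordinary pattern in such tissue, and weak granular staining meets your criterion. Record the compartments and intensities as usual, and issue the results without seeking replacement tissue.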